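A microbiologist counting Anaplasma by the compartments it forms inside cells would naturally assume that they will all be there tomorrow. In fact they start emptying within the first day, so the count comes out low unless a drug halts release beforehand. Whatever is being counted can dwindle while the experimenter waits.

That brings me to your proposal.

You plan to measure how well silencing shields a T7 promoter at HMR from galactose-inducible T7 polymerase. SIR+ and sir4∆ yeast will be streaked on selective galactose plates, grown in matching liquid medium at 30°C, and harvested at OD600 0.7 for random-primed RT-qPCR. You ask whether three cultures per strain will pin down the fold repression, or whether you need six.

Before choosing a number, notice that your process starts days before your only measurement, which gives an early difference ample time to shrink. Your plates start the clock as infection does for the microbiologist, and what dwindles is the gap between strains. Six cultures would give you a more precise underestimate of the initial protection.

Silenced HMR represses T7 transcription about 200-fold two hours after induction, but only about 2.5-fold in cells grown continuously on galactose. The polymerase may exploit brief openings over successive generations, though that is unproven.

You have no established drug to halt this leak, so you must get there first. Keep galactose out of the plates, and begin with three independent starters per strain in selective 2% raffinose medium. Dilute to OD600 0.15, grow to 0.7, take an uninduced sample, and add galactose to 2%. Sample at 0.5, 1, 2, 4 and 8 hours, and let the scatter at two hours decide whether you need more replicates.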